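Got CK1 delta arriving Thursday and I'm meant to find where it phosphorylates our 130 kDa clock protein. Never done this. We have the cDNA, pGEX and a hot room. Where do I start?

Start by marking predicted sites and making four to six overlapping GST fusions of 200 to 300 residues, cutting between predicted domains, and see which ones CK1 delta labels.

- Incubate 1 to 2 µg substrate with 20 to 50 ng kinase in 25 µl of 50 mM Tris pH 7.5, 10 mM MgCl2, 1 mM DTT, 100 µM ATP and 5 µCi gamma-32P ATP for 30 minutes at 30 °C. Run a gel, stain, dry and expose.
- Include GST alone, kinase alone (it autophosphorylates) and casein, which you can test on Thursday.
- Misfolding can hide sites, so before dropping a negative fragment, test pieces of about 120 residues around its predicted sites, even within domains.
- Repeat positives, including faint ones with conserved sites, with cold ATP for mass spectrometry, then confirm sites with alanine mutants in full-length protein.

CK1 often needs a priming phosphate three residues upstream, which bacterial protein lacks. If labeling is weak, try full-length protein immunoprecipitated from mammalian cells.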